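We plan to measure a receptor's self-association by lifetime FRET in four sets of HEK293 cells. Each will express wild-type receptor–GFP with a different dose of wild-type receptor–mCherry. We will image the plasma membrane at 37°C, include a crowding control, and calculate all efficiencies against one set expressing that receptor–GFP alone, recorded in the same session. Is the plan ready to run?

One number will be held constant across four calculations. If it is wrong for any condition, the error will pass into the quantity being estimated. Microbial isotope effects, for instance, can drift with the labelling of the water, probably because they take up oxygen exchange that the model misses.

For a shared FRET reference to do such harm, the true baselines must differ. That can happen among mutants, where a substitution may shift the donor's lifetime enough to hide or imitate association. Here, however, only the acceptor dose changes. Every set contains the very donor construct that supplies the reference, observed in the same compartment and session.

Run the plan as written. Calculate E = 1 − τDA/τD from amplitude-weighted lifetimes, using the common τD, and compare the results with the crowding control at matching measured expression.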